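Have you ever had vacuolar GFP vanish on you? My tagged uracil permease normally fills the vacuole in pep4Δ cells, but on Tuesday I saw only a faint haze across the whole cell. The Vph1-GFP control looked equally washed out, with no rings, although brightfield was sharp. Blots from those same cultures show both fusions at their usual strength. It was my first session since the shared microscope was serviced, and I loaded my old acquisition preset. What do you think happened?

My best bet is that your old preset no longer selects the right fluorescence light path after the service. Vph1-GFP lost its rings too, and both fusions look normal on blots, which points to the microscope. Sharp brightfield makes a serious objective or focus problem unlikely.

Most likely a filter cube, dichroic or channel assignment has changed, so you were seeing autofluorescence stretched by automatic contrast. Build a fresh GFP channel with excitation around 470 to 490 nm and emission around 500 to 550 nm, and confirm which filters are physically in place. Next comes weak excitation from a misaligned lamp, a loose light guide or a neutral density filter left in. On a confocal, also check pinhole alignment and set it to about one Airy unit.

The quickest test is fresh Vph1-GFP beside untagged cells, imaged with both the old preset and manual settings. If the rings return manually, save a new preset. If they show through the eyepieces only, check the camera or confocal path. If they never appear, try green beads or a colleague's reliable GFP sample, and send those images to the facility manager if they are dim too. Another microscope will keep you going meanwhile.

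Once it works, reacquire your controls, because intensities from before and after the service may not be comparable.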